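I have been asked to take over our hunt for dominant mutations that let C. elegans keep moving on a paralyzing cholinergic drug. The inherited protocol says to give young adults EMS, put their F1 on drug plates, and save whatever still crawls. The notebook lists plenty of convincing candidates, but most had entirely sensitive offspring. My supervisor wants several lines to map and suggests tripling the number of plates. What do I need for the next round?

I need younger parents before I need more plates. An ethylated guanine can be copied correctly several times before it mispairs. If I treat adults, the mutation may first appear in just part of an F1 embryo. That worm could have resistant muscles and an unchanged germline, which would explain the notebook. Scaling up would mostly buy more dead ends.

I'll bleach, hatch the eggs overnight without food, and give EMS about 20 hours after feeding at 20°C. The worms should be L2s, with plenty of germline divisions ahead in which to fix mutations. If I see vulval crescents, I have waited too long.

Will one mutation flood the screen? Probably not, since delayed fixation also keeps sibling groups small. I'll spread the parents over many plates, test throughout the brood, and single several movers per positive plate in case some are sterile. Each plate counts once.

Mosaicism is only my inference, so I'll retest every F2 brood and divide transmitting candidates by fertile candidates. My final measure of success will be independent heritable lines per treated parent.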